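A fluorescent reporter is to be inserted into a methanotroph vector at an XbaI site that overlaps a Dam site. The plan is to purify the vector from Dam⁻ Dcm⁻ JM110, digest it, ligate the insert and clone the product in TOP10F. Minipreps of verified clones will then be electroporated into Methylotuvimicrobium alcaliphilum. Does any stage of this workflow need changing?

A methylation-deficient host can cost you every colony when its DNA goes directly into M. alcaliphilum. Here the JM110 DNA is only used for the digest, and the methanotroph receives plasmid replicated in TOP10F.

1. Purify the vector from JM110, because Dam methylation blocks this XbaI site.
2. Digest, ligate and transform TOP10F, where the product acquires Dam and Dcm marks.
3. Verify a clone and purify its plasmid, which now comes from the recommended source.
4. Electroporate that preparation as planned, keeping the workflow unchanged.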